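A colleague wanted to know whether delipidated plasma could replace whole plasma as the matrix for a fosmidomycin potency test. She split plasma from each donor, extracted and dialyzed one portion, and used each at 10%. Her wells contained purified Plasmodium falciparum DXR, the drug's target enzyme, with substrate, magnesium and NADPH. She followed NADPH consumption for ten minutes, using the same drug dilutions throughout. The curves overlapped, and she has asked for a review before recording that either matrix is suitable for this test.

The first thing most reviewers would do is fit both curves, compare the IC50s and accept the substitution if they agree. That is the right approach here.

There would be reason to hesitate if these were growth curves from infected red cells. Living parasites phosphorylate external prenols and use them for protein prenylation, which partly offsets the drug's block on isoprenoid synthesis. As little as 10% plasma provides this protection, probably through geranylgeraniol. On limited evidence, one would plan for a roughly threefold lower IC50 after delipidation. Even then, neither the extracted plasma nor a lipid-rich albumin medium could serve as a baseline without salvage.

Her wells, however, contain a purified enzyme. They have no parasite to take up prenols, and the signal does not depend on prenylation. Salvage bypasses the inhibited step without restoring DXR activity, so it cannot move these curves. The review can follow the usual steps.

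1. Subtract the rate of a substrate-free blank for each matrix, because plasma can contribute background changes in absorbance.
2. Confirm that the rates are linear over the reading period and that drug-free activity is comparable. This checks for substrate depletion and damage from leftover solvent.
3. Express each rate as a fraction of the drug-free rate in the same matrix.
4. Fit a four-parameter logistic curve and confirm that both plateaus are covered. If they are, her shared dilution series needs no adjustment.
5. Calculate IC50(whole)/IC50(delipidated) for each donor. Average the logarithms, calculate a confidence interval and convert back to ratios.
6. Compare that interval with the laboratory's normal acceptance limits.

If those checks pass, she can record that either matrix is suitable for the enzyme test. She needs no prenol supplement or additional control arm to support that conclusion.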